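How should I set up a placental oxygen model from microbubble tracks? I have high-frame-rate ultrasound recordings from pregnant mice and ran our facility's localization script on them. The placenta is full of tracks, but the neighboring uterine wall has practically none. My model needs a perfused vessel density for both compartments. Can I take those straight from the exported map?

Most people would divide vessel pixels by compartment area, giving the wall nearly zero. First check whether the script limits detections per frame. Even a limit above the expected bubble count can delete a dim layer, probably because brighter bubbles and clutter take its places. Disable only that setting and rerun. If organized wall vessels emerge above the amniotic fluid background, the zero was artificial. The rerun also contains spurious points, so obtain your model's densities by suppressing clutter and noise first, then localizing without a limit that frames regularly hit.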